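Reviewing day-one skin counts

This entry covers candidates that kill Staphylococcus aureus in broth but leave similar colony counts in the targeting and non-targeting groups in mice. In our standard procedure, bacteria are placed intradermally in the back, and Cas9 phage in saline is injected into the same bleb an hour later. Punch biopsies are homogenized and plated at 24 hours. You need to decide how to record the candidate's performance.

Matching counts arise when the guide adds little killing. On exposed skin, rapid drying can cause this, probably by limiting Cas9 expression. These doses went into the dermis, which stays moist, so saline is suitable and the usual reading stands.

1. Subtract targeting from non-targeting mean log₁₀ counts, because this isolates the guide's effect.
2. Give a confidence interval, because small groups can hide modest killing.
3. Record no detectable killing at this dose, then review titer and injection placement, since both determine how many bacteria receive phage.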